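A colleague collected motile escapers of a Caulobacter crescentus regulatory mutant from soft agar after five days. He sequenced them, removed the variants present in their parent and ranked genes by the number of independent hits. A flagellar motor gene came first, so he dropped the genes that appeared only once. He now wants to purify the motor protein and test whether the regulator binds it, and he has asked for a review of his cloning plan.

The cloning should wait, because the motor protein may have no connection to the regulator. Five days in soft agar can select faster spreaders even from wild type. He should take independent wild-type colonies through identical conditions, then sequence at least two edge isolates and their parent. If the motor gene mutates there too, it is probably an assay adaptation. He should also recover the discarded single hits and look for a common pathway among those specific to the mutant. Rebuilding candidates in the unselected mutant will show which protein deserves purification.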